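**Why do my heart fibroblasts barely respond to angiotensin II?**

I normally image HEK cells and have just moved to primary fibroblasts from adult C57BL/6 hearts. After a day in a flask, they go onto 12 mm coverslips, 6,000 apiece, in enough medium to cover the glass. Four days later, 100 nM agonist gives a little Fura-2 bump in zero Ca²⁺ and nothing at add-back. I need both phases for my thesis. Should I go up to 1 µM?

Keep the dose and look at your plating. You have 6,000 cells on 113 mm², which is about 50 per mm². Adult mouse cardiac fibroblasts left that far apart on glass drift toward a myofibroblast state by day five. Feeble release and absent entry are typical of that state, and extra agonist does not address it.

You want upward of about 300 cells/mm² where you image. When you harvest the flask, make the suspension 1,000 cells/µL and pipette 10 µL onto the middle of a dry coverslip. Do not spread it. A 5 mm bead gives around 500 cells/mm², and about 6 mm is the limit. Give it one to two hours in a humid incubator, making sure it stays wet, then ease in 1–2 mL of medium. Swap serum for 0.01% BSA at least a day before imaging.

The cells will touch, so use small regions inside them and skip the outskirts. The 300 figure is only a lightly tested guide, so count nuclei, stain a spare for α-smooth muscle actin, and try several densities if add-back stays flat.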